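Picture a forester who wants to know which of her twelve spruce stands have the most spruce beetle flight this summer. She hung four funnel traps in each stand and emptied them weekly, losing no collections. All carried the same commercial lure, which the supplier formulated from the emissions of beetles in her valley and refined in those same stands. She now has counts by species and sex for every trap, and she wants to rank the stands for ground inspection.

Counts like these arise when flying beetles follow an odor that resembles their own aggregation signal. Each number therefore reflects both how many beetles were flying and how well the bait appeals to them.

When does that second factor cause trouble? Pheromones vary geographically, so a lure developed from one population can be a poor imitation of another and catch several times fewer beetles than it should. In that case you would find out what the local insects emit, build blends to match, and compare them with the commercial product, even leaving out its best-known ingredient.

But look at where her lure came from. It was based on beetles in her own valley and refined in her own stands. The matching has already been done, and she has no reason to reformulate.

So she proceeds as usual. She sums spruce beetles over the season for each trap, averages the four traps in each stand, and ranks the means, showing the spread among traps. Her crews visit the highest-ranking stands first, treating close scores as ties.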